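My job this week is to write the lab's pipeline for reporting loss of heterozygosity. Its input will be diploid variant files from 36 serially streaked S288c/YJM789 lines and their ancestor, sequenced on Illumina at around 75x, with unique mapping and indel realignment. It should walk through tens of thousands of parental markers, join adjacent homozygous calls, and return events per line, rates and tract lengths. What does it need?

It needs a column for supporting SNPs, and a filter on it. In this hybrid, runs of under ten, above all pairs and triplets, sometimes carry calls that the line's own spores contradict, even with such careful processing. Runs of ten or more reproduce. My own bet is on miscalled diploid genotypes, though I wouldn't write off a whole tract for one mismatch.

I'll set the default minimum to ten SNPs, regardless of span in base pairs. Another filter might do equally well, but this one is simple. It drops real small events too, so the minimum gets printed beside each rate.

I'll also output totals at a minimum of two. Our caller could behave differently from others, so I'll request tetrad sequencing for about ten short tracts and a few long ones, especially if the two totals tell different stories. True events will segregate 4:0. Confirmed short tracts can join the count, while lowering the default will take a larger validation.

The pipeline will write two files: counted events and short candidates.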